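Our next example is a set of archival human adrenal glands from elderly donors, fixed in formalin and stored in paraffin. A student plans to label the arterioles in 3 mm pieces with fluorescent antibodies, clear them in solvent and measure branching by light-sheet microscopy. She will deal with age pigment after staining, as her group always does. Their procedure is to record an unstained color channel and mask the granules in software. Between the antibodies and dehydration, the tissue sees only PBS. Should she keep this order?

You may remember that dealing with pigment after staining can be costly. In thick archival human tissue prepared for solvent clearing, a copper sulfate bath after immunolabeling suppresses the specific signal, whereas the same bath beforehand largely removes autofluorescence and preserves the signal. People who use copper on such blocks therefore put it first by default and, since results differ between labs, check the order on spare tissue.

Now look at what actually touches this student's samples. Her pigment step takes place in a computer, after the images have been collected. One proposed explanation for the signal loss is that copper ions quench the bound fluorophore, and she adds no copper. The other is that hours in acidic buffer strip the antibodies or damage the label, and her washes are plain PBS. Whichever explanation is correct, the cause is absent.

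She has no bath to move and no treatment orders to compare. She should stain, wash, clear and image as planned, apply her usual mask, and measure the branching.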